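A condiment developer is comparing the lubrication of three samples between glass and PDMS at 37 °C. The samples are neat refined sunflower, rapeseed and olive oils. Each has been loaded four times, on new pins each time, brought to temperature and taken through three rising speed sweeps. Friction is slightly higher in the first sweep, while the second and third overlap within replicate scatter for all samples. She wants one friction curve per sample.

Each reading arises from a lubricant in some state, surfaces in some condition, and noise. For loading j and sweep k at a given speed, write

μ_jk = m + s_k + c_k + e_jk.

Here m is the fresh sample's friction on conditioned surfaces, s_k reflects sample change, c_k reflects surface conditioning, and e_jk is random error.

Averaging across loadings shrinks the error but leaves s_k. In thickened emulsions, shear and warmth change that term at a different rate for each recipe. One must then retain sweep 1 and average each sweep number separately, or real differences may disappear.

These samples, however, are neat oils. They have no droplets to coalesce or thickener network to break, so s_k is effectively zero. The initial excess is reasonably assigned to the new pins, and the overlap of later sweeps indicates that c₂ ≈ c₃ ≈ 0.

Both later sweeps therefore estimate m, and the usual treatment is right. Discard sweep 1, calculate a_j = (μ_j2 + μ_j3)/2, and plot the mean and standard deviation of the four a_j values against log speed.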